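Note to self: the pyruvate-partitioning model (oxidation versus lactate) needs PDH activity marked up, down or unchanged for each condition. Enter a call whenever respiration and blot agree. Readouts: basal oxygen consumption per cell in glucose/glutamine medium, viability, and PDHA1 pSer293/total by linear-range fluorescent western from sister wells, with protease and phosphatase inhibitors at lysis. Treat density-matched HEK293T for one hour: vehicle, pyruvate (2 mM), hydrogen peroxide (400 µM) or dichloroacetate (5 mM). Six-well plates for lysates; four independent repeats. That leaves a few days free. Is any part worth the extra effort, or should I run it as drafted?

The blot is well protected against technical error. Phosphatase inhibitors preserve the modification, linear detection and total PDHA1 support a quantitative ratio, and matched sister wells with four repeats make comparisons reasonable. One hour allows little change in cell number, and viability is measured. More replication would add little.

The difficulty is whether agreement identifies PDH activity. Ser293 phosphorylation reports one regulatory input, while flux also depends on substrate, cofactors and an undamaged complex. Basal oxygen consumption sums the oxidation of all fuels and largely follows ATP demand. Dichloroacetate or pyruvate could therefore increase pyruvate oxidation while displacing glutamine, leaving respiration flat. A real increase would then receive no call.

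Peroxide carries the greater risk of a wrong call. At 400 µM it can inhibit aconitase and alpha-ketoglutarate dehydrogenase, restrict glycolysis at GAPDH, and drain NAD through PARP activation, all in cells that still score as viable. Respiration could fall for any of these reasons while phosphorylation shifts independently. The readouts might agree by coincidence, or a dephosphorylated enzyme might carry less flux. An activity assay in lysate would not settle this, since it restores the substrates and cofactors that the cells may lack.

A partitioning model needs the movement of carbon through PDH in intact cells. A short pulse of uniformly labeled carbon-13 glucose addresses that through the formation of M+2 citrate. Normalizing to M+3 pyruvate enrichment accounts for dilution by added pyruvate and reduced label delivery under peroxide. Early time points and pool sizes are part of that measurement, because labeling can plateau and citrate can accumulate behind inhibited aconitase. Labeled lactate from the same wells reports the competing branch.

The free days are best spent on this tracing at the end of the one-hour treatment in all four conditions, with dichloroacetate as the positive control. If it raises labeling as expected, assign the calls from the tracer, even where respiration or the blot disagrees. If it does not, shorten the pulse and leave the entries unassigned until an increase can be resolved.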